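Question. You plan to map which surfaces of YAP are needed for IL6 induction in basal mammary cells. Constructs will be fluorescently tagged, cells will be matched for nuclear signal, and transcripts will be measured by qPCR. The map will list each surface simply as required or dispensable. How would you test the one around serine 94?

Model answer. Unequal nuclear abundance is the usual worry, but matching the cells removes it.

The natural test damages a structure and looks for lost activity. Since structures often serve several functions, that can exaggerate the need for the one we have in mind. Shuffling a simulated neural network's connections, for instance, erases learned wiring but probably destabilises activity too. Likewise, YAP S94A weakens association with serum response factor as well as TEAD, and abolishes an IL6 response that TEAD depletion increases. A claim about TEAD would require depleting it in cells with wild-type YAP.

That error, however, requires assigning the loss to a particular partner, and this map assigns none. Use S94A as usual, beside wild-type YAP and empty vector. If wild type induces IL6 and the mutant doesn't, list the surface as required.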